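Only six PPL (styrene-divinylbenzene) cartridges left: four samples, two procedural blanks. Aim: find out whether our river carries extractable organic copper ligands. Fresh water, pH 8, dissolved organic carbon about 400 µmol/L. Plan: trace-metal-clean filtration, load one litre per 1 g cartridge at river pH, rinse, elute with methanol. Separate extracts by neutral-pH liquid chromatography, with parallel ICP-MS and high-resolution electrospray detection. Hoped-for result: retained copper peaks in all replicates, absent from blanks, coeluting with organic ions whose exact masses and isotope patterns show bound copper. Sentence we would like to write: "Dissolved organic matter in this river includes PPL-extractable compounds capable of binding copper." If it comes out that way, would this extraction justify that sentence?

The main departure from common practice is loading at pH 8. PPL extraction of bulk organic matter normally relies on acidification to neutralise carboxyl groups, so recovery here will probably be lower and biased towards less polar compounds. That would undermine a ligand inventory, but the proposed sentence claims only that some extractable ligands exist. Losses cannot create a positive result, and avoiding acid helps preserve copper complexes.

Capacity raises no objection either. One litre contains about 4.8 mg of carbon, roughly 0.5% of the sorbent mass, and any breakthrough would again only lose ligands.

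False positives matter more. Ligands from filters, sorbent or solvents should also appear in the procedural blanks, and two blanks against four consistent samples are adequate for a qualitative claim. Electrospray can create copper adducts in the source, but these would not produce a retained copper peak in the separate ICP-MS measurement. Conversely, inorganic copper would not explain coeluting organic ions with the appropriate exact masses and isotope patterns. Each detector covers the other's main weakness.

Copper could still exchange between ligands during extraction, or be picked up from the chromatography system. The observed complexes therefore need not have existed in the river. However, a river compound that acquires copper during handling is still capable of binding it, and the sentence asserts nothing about original speciation, concentration or binding strength.

If the results come out as described, this extraction would justify the sentence as written. I recommend using the six cartridges as planned.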